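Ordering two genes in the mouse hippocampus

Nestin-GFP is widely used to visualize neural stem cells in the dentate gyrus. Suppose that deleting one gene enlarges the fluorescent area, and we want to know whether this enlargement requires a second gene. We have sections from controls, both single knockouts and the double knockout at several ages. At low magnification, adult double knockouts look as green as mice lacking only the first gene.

Equal areas need not contain the same cells. Nestin-GFP also labels pericytes and oligodendrocyte precursors, whose accumulation could conceal a loss of stem cells. Before ordering the genes, locate each green cell in single optical sections. Count radial, GFAP-positive, SOX2-positive cells of the subgranular zone separately from PDGFRβ-positive cells on vessels and OLIG2-positive cells. Then compare ages, because signal that is missing early and arrives later suggests another source. Conclude that the expansion is independent of the second gene only if verified stem cells remain increased in the double knockout.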